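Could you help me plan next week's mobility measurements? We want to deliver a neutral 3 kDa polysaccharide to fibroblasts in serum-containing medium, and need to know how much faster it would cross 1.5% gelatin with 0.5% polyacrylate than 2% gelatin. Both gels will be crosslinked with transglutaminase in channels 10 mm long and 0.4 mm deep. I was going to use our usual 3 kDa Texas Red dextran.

Your usual dextran suits this job. Trouble comes when a small tracer stands in for a much larger solute. A 70 kDa dextran is slower than a 3 kDa one in this gelatin but quicker in the blend, so the small one can understate the gain for large cargo by a factor of about three. That finding varies between laboratories, and you would want a side-by-side check of sizes before extending your ratio to bigger molecules. Here, though, solute and tracer are both about 3 kDa, so nothing is being carried across sizes.

Here is the plan.

1. Cast at least three channels of each gel, and equilibrate them in the fibroblasts' medium. Saline would be a poor substitute, because mobility in gelatin is nearly twice as high in it as in serum-containing medium.
2. Make up the dextran at 100 µM in that same medium. Confirm that it has no appreciable residual charge, which would add electrophoresis that your polysaccharide will not undergo.
3. Take a resistance reading, R, for every gel, and choose the current I so that E = IR/L is about 1 V/mm. With L at 10 mm, that means about 10 V across the gel itself, which is workable at your depth. Repeat the reading during long runs.
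4. Load the dye and image its front under the field to obtain v_on. Then image for an equal interval without the field to obtain v_off, which estimates diffusion.
5. Work out μ = (v_on − v_off)/E for each channel, average by gel, and divide the blend's mean by the gelatin's.
6. Report the ratio with its uncertainty, stating the tracer size and medium.

Go ahead with the 3 kDa dextran alone, and use its ratio to choose your gel.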